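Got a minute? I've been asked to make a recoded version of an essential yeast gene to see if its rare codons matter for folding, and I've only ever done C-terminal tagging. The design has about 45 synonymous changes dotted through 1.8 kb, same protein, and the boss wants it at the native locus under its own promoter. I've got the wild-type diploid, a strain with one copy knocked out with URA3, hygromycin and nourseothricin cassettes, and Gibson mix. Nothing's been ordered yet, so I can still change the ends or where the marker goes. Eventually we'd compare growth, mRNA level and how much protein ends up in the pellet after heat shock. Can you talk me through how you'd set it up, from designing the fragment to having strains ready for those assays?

I'd replace the URA3 allele in your heterozygous diploid, then sporulate. The other chromosome can still restore wild-type codons through recombination or repair, so a correctly placed marker doesn't guarantee all 45 changes.

Check the deletion boundaries, then order the recoded ORF with 30 bp Gibson overlaps. Assemble a plasmid carrying 500 bp of upstream homology, the ORF, its native terminator (about 300 bp), the hygromycin cassette and 500 bp of downstream homology, avoiding neighbouring genes and their promoters. Build an identically marked wild-type control. Keep the first 30 or so codons unchanged if possible, since they influence expression, and leave it untagged if you have an antibody.

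Sequence both plasmids, cut out the inserts and transform about 1 µg by lithium acetate. Recover for three to four hours in YPD, then plate on 300 µg/ml hygromycin. Keep Ura-minus colonies, since Ura-plus ones have probably hit the other allele or taken only the marker. Check both junctions by PCR.

Dissect about 12 tetrads from each of three transformants. Expect four viable spores, two resistant. Two survivors, both sensitive, suggest the recoding is lethal, provided the control works and the diploid's integrated allele sequences correctly. Sequence the whole locus in haploids from each transformant, checking every change, especially those far from the marker, since partial recoding could hide a defect. Freeze complete ones of matching mating type. If changes keep reverting, cover the deletion with the recoded gene and its promoter on a centromeric plasmid, comparing against wild type on the same vector.

For the assays, put qPCR primers in unchanged sequence and measure pellet protein relative to total, with and without heat shock.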